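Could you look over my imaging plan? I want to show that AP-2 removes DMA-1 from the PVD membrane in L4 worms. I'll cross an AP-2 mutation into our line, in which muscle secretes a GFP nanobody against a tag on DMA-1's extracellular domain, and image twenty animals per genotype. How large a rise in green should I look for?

Green arises when nanobody binds exposed DMA-1, and it can stay with receptor that later moves inside. Read it as current or former surface exposure. Expect a fall, because AP-2 loss dims this reporter. Internalized receptor probably supplies most of the signal, although reduced expression, delivery or nanobody supply remains possible.

Compare cytoplasmically red-tagged receptor, cell-body retention and nanobody secretion between genotypes. If they match, selective loss of green from RAB-7 endosomes supports reduced uptake. To measure surface accumulation itself, use extracellular pHluorin and quantify the signal quenched by brief, membrane-impermeant acid.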